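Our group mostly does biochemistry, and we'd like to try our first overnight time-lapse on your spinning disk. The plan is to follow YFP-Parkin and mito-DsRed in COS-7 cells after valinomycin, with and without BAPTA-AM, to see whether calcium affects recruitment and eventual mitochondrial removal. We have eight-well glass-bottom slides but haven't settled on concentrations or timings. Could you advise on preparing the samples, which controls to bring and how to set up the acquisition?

I'd start with 1 µM valinomycin and 5 µM BAPTA-AM, and run a two-hour pilot before booking the night. Seed about 15,000 cells per well two days ahead and transfect the next day, keeping DNA low because DsRed can aggregate. Load BAPTA-AM for 30 minutes in serum-free medium, wash, and allow 20 minutes in phenol red-free complete medium. Mock-load the other wells.

Bring vehicle, BAPTA-AM alone, valinomycin alone and the combination, in duplicate with matched DMSO. On a spare slide, prepare single-colour controls and check with TMRM in untransfected cells that BAPTA-AM doesn't prevent depolarisation.

The usual 10 µM BAPTA-AM can stall general autophagy, which matters more for removal than recruitment. The window may differ in COS-7, so load 0, 2.5, 5 and 10 µM, with and without valinomycin, and blot LC3-II with and without bafilomycin A1 (200 nM, two hours). Choose a dose where the rise with bafilomycin stays close to vehicle.

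Equilibrate on the stage for 45 minutes at 37°C with humidity and 5% CO2. Use a 60x oil objective, hardware autofocus and three fields per well, choosing modest expressers. Acquire 488 and 561 nm sequentially at low power, around 100 ms, with five planes 1 µm apart. Take a baseline, add valinomycin as a warm 2x solution, then image every 3 to 5 minutes for two hours and every 20 minutes thereafter.

Expect recruitment within about an hour, but removal can take 24 hours or more. DsRed persists in lysosomes, so fix at the end and stain for HSP60 in far-red, including unimaged fields to check for phototoxicity. Chelation also fades overnight, so an unchanged endpoint won't rule out a later role for calcium.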